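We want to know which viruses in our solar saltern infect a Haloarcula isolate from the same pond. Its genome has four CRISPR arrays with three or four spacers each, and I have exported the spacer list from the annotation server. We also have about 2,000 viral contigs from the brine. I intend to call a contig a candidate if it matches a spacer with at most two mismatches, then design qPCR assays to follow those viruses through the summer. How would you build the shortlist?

Compare your spacers with each other first. With arrays this short, the server may have left part of the repeat in all of them. Six stray bases add four or five mismatches, so your cutoff would discard real viruses.

Within each repeat family, orient the distinct spacers alike and line them up by their starts, then by their ends. If several consecutive terminal positions are nearly identical, reassign them to the adjacent repeat, cutting where variation begins. Leave a lone conserved base. Confirm that the internal repeats agree, then build your shortlist from the corrected spacers.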